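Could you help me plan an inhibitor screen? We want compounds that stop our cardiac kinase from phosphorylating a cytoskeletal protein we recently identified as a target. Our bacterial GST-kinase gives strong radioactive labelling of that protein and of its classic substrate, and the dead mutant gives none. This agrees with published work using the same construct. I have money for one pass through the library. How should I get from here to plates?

Before buying plates, find out whether that reaction survives removal of GST. Fusion preparations can label proteins the untagged kinase leaves alone, with no change on the classic substrate. Your mutant would be blank either way, and the published work shares your construct. The precedent is only one kinase, but you could spend your whole budget inhibiting a reaction peculiar to your reagent.

1. Cut the tag from half a batch and remove GST and protease. Mock-treat the other half, then check both on a stained gel.
2. Prepare a His-tagged version too.
3. Titrate all three against both substrates, using identical molarities, incubation times and exposures.
4. Within the linear range, subtract background and calculate cytoskeletal signal divided by classic signal.

If the ratios match, develop the plate assay with cleaved enzyme, and check the target's relevance in cells. If both signals collapse, suspect damage and repeat the preparation. If only the new signal disappears, don't screen against it. You could still seek inhibitors using the classic substrate, but your cytoskeletal rationale would need fresh evidence.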